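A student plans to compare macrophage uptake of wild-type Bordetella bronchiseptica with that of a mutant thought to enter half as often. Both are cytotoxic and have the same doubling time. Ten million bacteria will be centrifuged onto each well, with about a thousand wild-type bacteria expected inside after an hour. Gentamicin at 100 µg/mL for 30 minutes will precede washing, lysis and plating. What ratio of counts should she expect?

Unequal growth is the usual concern with a mutant, but these doubling times match.

The weakness is that contents and surface cargo are harvested together, so cargo is recorded as contents. Purified photosynthetic complexes show the problem: pigment loosely stuck to them appears in spectra as though it were built in.

Here the cargo is adherent bacteria that escape killing, and the signal is only 0.01% of input. For illustration, 5,000 such survivors per well would turn 1,000 versus 500 into 6,000 versus 5,500. She should expect a ratio pulled towards one, and might wrongly dismiss the mutation.

Clearing this species in 30 minutes can take roughly 1 mg/mL, ten times the enteric dose. Because that value is not broadly tested, she should treat each full inoculum in cell-free medium with 0.25 to 2 mg/mL, wash, and plate the whole sample. She should then use the lowest dose that reproducibly leaves no survivors, and infect without centrifuging, which accelerates damage and lets gentamicin reach internal bacteria.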